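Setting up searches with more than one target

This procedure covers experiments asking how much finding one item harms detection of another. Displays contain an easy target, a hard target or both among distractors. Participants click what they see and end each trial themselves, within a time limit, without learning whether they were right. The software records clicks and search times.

A miss is recorded whenever search ends before detection, so hit rates reflect willingness to continue. Announcing "one or two targets" keeps people going until their first find and leaves them free to stop afterwards. Single-target accuracy climbs while dual-target accuracy barely moves, enlarging the apparent cost.

1. Announce "zero, one or two targets", and promise none anywhere else. This matters most, because without feedback the initial expectation persists.
2. Accept trials without clicks and add some empty displays, so the instruction is usable and honest.
3. Derive two single-target displays from each dual display by swapping either target for a distractor. Separate the versions across blocks to limit recognition.
4. For each person, calculate P(easy alone) × P(hard alone) − P(both). This estimates subsequent search misses, because the product predicts independent detection.
5. Pilot, counting timeouts at the limit. Single-target misses lasting far longer than hits suggest reluctance to quit, so recheck the wording and buttons.
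6. Publish the instructions and both accuracies, because no wording is expectation-free and evidence on the size of its influence is limited.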